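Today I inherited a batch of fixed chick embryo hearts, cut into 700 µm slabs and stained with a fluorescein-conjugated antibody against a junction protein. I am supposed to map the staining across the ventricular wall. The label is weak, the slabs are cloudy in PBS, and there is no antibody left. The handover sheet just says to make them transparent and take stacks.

My instinct was RIMS, but that is wrong when brightness matters most. Fluorescein belongs to the xanthenes, which iohexol dims increasingly with concentration. I need less iohexol, with other solutes restoring the refractive index.

I'll make OPTIClear, containing 3.2 g iohexol, 2.05 mL 2,2'-thiodiethanol and 2.0 g N-methylglucamine per 10 mL, at pH 7-8 using HCl. After six hours at 37 °C, I'll image in that solution. I still expect some loss. Chick heart is an extrapolation, so I'll first compare an offcut before and after immersion at identical settings.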